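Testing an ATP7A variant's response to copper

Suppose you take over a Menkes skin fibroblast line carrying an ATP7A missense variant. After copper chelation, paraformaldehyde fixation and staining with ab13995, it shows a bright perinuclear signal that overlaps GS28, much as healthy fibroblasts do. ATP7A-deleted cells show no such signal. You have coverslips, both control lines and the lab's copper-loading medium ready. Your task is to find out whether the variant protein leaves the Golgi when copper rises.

Use the standard paired staining experiment. Immunofluorescence misleads when a missense line gives no convincing signal and is declared to have no protein, and such lines need a Western blot. This line stains clearly at the Golgi after chelation, so you have visible protein to follow and no blot is needed.

1. **Seed patient and healthy cells for two treatments each.** Keep their densities similar, and include deleted cells to show the background. Each line needs its own low-copper starting point.

2. **Chelate one set with 50 µM bathocuproine disulphonate for 2 hours.** Low copper gives the Golgi signal against which you will judge any change.

3. **Put the other set in the copper-loading medium for the lab's usual time.** Raised copper is the cue for normal ATP7A to leave the trans-Golgi network.

4. **Fix both sets in paraformaldehyde and co-stain for ATP7A and GS28.** Processing them together keeps staining differences from looking like a response. GS28 marks the Golgi even when ATP7A has left it.

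5. **Image with identical settings.** Choose fields in the GS28 channel so that you do not favour cells with bright ATP7A.

6. **Read the healthy cells first.** Their ATP7A should be concentrated at the Golgi after chelation, then diffuse and very faint in copper. That fading is the normal response and shows that the treatment worked.

7. **Compare the patient cells across the two treatments.** Score ATP7A within the GS28 region over several fields. Trapped variants keep their signal in copper, which makes them easy to distinguish from the healthy response.

If the patient's Golgi signal persists in copper while the healthy signal disperses, report Golgi trapping. If it disperses as the healthy signal does, report that the variant leaves the Golgi in response to copper.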